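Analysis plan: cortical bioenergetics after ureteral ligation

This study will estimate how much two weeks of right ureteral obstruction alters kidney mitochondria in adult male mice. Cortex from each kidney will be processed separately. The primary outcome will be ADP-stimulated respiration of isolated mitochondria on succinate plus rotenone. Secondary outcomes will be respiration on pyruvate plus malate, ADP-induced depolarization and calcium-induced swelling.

**Reference.** Sham-operated mice will be collected at two weeks, with sides matched. The unligated kidney will not be presumed healthy, because in male BALB/c mice at this time its cortical mitochondria lose about half their activity on our primary outcome. Subtracting one side from the other would remove that shared loss. The shams will show whether our mice behave likewise.

**Contrasts.** Every outcome will be modeled across sham, contralateral and obstructed kidneys, accounting for pairing within mice. We will report obstructed minus sham and contralateral minus sham with confidence intervals. Obstructed minus contralateral will describe asymmetry only.

**Swelling.** We will analyze absolute absorbance at 520 nm at equal protein concentration, including the reading before calcium, since scaling to that reading removes baseline differences.

**Interpretation.** Agreement between sides will not count as evidence of health. Normal contralateral respiration on pyruvate plus malate is expected and will not clear other outcomes. That kidney will count as equivalent to sham only where its interval excludes a meaningful change. The primary conclusion will rest on obstructed minus sham.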